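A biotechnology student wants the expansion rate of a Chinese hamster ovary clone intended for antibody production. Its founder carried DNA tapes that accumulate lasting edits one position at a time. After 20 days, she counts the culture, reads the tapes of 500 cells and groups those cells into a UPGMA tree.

1. Should she keep that topology and re-date it with an editing model?

No. That can more than double inferred growth, possibly because misplaced cells push divisions earlier. She should infer topology and times jointly, using SciPhy, for example.

2. What is a cheaper alternative?

She can multiply each branch by 20/root height, hold those times constant and fit a birth-death-sampling model.

3. Should her count set the sampling fraction?

No, that can distort net growth, r. She should estimate the fraction and, because the evidence is sparse, test whether exp(20r) approximates her count.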